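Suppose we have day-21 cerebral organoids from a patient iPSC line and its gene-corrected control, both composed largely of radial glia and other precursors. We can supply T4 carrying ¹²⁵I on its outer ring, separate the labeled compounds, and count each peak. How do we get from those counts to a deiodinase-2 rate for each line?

Most people would first label live cultures and sample the medium. However, conservation of mass gives:

T3 in medium = T3 made − T3 retained − T3 destroyed.

In such young tissue, the left side can be undetectable despite substantial enzyme. Which loss matters more is unsettled, so we address both.

Sonicating the organoids and extracting the whole reaction with methanol removes the retention term. Adding 10 nM unlabeled T3 shrinks the destruction term by competing for deiodinase-3, and we add more if labeled T2 appears. Broken cells need a cofactor, so we supply 20 mM dithiothreitol and incubate at 37°C with tracer and 2 nM T4 for both lines.

Recovered T3 now approximates T3 made. Let f be its fraction of total counts after subtracting a tissue-free blank. The enzyme removes either outer-ring iodine with equal probability, so only half the product keeps its label. Therefore:

Rate = 2 × f × total pmol T4 ÷ (mg protein × hours).

This expresses enzyme capacity, and holds while formation is linear and substrate consumption stays under 20%.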